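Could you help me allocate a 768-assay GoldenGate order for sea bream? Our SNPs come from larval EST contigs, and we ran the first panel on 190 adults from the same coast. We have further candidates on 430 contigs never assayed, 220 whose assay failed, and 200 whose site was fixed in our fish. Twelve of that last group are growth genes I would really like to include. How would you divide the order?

Take the 430 new contigs and all 220 failed ones, provided their candidates design acceptably and avoid the failed oligo sites. That leaves 118 slots for the fixed group, which comes last however well it scores.

The reason is that a failure usually reflects something nearby, such as an intron boundary, so a different site has about the same chance as one on a new contig. A fixed site calls the supporting reads into question, and they may have generated the other candidates too. Expect only about two-thirds of normal yield there.

If half your first panel became usable markers, forecast roughly 325 from the first 650 slots and 40 from the remaining 118. Within those 118, give each growth gene about three assays where candidates allow, accepting that some genes will still produce nothing. Do not relax standards for favourites. Look for at least three minor-allele reads, a sensible but unproven cutoff that favours common alleles.

These forecasts rest on sparse evidence, so keep the group labels and compare success and polymorphism rates after the run.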